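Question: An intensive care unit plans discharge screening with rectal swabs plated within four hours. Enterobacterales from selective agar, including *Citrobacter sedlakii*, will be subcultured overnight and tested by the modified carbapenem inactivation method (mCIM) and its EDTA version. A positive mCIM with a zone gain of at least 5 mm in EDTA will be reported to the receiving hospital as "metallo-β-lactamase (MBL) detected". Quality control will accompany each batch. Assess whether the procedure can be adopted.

Model answer: A definitive claim about mechanism is being drawn from heavily concentrated, intact organisms. Concentration blurs the difference between efficient and barely active enzymes. Using intact organisms blurs the difference between inhibiting an enzyme and injuring its host. Routine controls, chosen for their clear behaviour, need reveal neither problem.

In this procedure, the heavy inoculum allows meropenem-susceptible *C. sedlakii* with only the chromosomal serine enzyme SED-1 to inactivate the disk. Its zone can also gain more than 5 mm with EDTA, possibly through suppression of the cells. The frequency is unknown, but each such report would invite needless isolation and could misdirect later treatment.

The reporting rule should be amended before adoption. The first message should give the zones, call the carbapenemase and its class unconfirmed, and advise interim precautions. Carbapenem and ceftazidime-avibactam MICs and carbapenemase PCR follow, and "MBL detected" is justified when resistance and genotype concur.

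Discordant isolates need an mCIM with imipenem and imipenem-relebactam disks, read against serine and MBL controls, in which rescue by relebactam supports a serine enzyme. This applies even when MICs are low, PCR is negative and ceftazidime-avibactam tests susceptible, because authentic MBL producers can present that way. The receiving hospital should keep precautions until inhibitor tests or sequencing settle the matter.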